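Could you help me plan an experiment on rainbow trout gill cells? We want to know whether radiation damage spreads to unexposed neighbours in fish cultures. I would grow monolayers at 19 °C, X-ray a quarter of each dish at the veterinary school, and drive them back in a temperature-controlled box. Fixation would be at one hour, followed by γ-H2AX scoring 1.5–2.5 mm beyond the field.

A bystander profile can depend on whether the dish moves before it is fixed. In confluent brain endothelium half an hour after X-rays, movement reduces distant damage counts relative to the border. Trout cells at one hour lie outside that evidence, so the drive needs validating, even with your box.

Prepare four groups: irradiated and driven, sham and driven, irradiated and left in place, and sham and left in place. Driven shams alone would reveal only background. Hold all four at 19 °C in the same medium at stable pH, and fix at one hour, treating the stationary dishes where they sit. Do this on three or more independent occasions.

Before starting, write down how closely the results must agree. Have someone unaware of the groups score percent-positive nuclei in your band, subtracting each group's own sham and leaving out border normalisation.

Adopt a consistent drive only if both irradiated groups stand clearly above shams and meet that margin. A difference means abandoning the drive or declaring its bias. If the answer is unclear, fix on the spot.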